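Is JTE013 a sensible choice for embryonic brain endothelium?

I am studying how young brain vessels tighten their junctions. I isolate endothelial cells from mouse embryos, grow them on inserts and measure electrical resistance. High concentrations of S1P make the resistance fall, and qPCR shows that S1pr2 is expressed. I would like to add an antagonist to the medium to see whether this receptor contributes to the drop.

Best answer: Most people would reach for JTE013 because it is listed as an S1PR2 antagonist, and that is right here. Such labels can mislead in zebrafish embryos, where even 50 µM in the water may leave S1pr2 overexpression unrescued and drugs need checking against the fish receptors. Your cells come from mice, so the mammalian pharmacology applies. Pretreat with about 1 µM for 30 minutes, add S1P, and compare the resistance drop with that in vehicle controls. Include drug-only inserts, and support any effect with knockdown as you normally would.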